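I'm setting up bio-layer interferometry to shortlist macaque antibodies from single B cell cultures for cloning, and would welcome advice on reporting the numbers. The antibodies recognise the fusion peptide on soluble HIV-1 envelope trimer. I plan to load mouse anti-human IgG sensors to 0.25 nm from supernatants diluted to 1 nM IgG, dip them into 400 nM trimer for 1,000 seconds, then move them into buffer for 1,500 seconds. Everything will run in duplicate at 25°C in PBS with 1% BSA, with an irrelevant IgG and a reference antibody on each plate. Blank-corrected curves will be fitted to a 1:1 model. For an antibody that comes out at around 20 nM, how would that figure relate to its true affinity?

Let's start with what a 1:1 model assumes: independent sites on a stable surface. Our trimer carries three fusion peptides, so bridging could slow its release. One IgG is unlikely to reach two on the same trimer, which leaves neighbouring antibodies. At 0.25 nm, loading is sparse, with spacing of very roughly tens of nanometres, so only suitably close and oriented pairs can bridge. A tenfold error would need those pairs to dominate the signal. We would more likely see a slow tail and modest tightening.

Can one concentration suffice? With an illustrative on-rate of 10,000 per molar per second, 20 nM implies an off-rate of 0.0002 per second. Association at 400 nM then nearly finishes in 1,000 seconds, and about a quarter of the signal decays in buffer. We can extract both rates from that.

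We are also using an anti-human reagent to hold macaque IgG. Cross-reactivity is common, and leakage would have to approach that quarter to rival trimer release. A macaque-loaded sensor dipped only in buffer would show this and makes the best blank.

So we expect 20 nM to be a reasonable estimate of affinity for this trimer, probably within a few-fold of the monovalent value and, if anything, slightly tight. That is adequate for shortlisting. We should report it as an apparent KD from a single-concentration fit with captured IgG, give both rates and the loading, flag clearly biphasic curves, and treat twofold differences as ties. Fab titrations can wait for the cloned finalists.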